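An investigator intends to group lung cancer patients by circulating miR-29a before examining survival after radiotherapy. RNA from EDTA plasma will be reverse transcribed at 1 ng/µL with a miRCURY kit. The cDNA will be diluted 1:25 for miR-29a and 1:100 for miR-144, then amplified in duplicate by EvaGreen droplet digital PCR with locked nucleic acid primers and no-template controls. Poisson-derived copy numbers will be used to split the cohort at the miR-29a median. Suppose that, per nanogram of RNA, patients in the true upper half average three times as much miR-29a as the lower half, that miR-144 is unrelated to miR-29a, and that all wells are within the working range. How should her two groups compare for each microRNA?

Droplet digital PCR converts the fraction of positive droplets into a concentration, and within the working range that estimate is proportional to the cDNA added. Every sample enters reverse transcription at the same RNA concentration, so the counts track copies per nanogram.

The two dilutions might appear to distort the comparison, but each applies equally to every patient for that microRNA and cancels in the ratio between groups. They matter only when calculating absolute copies, where she multiplies by 25 for miR-29a and by 100 for miR-144. Measurement noise may swap a few patients close to the median, but their values are similar, so the group means will barely move. Since miR-144 is unrelated to miR-29a, the split sorts patients essentially at random for miR-144.

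Her high group should therefore average about three times as much miR-29a as her low group, while the two groups should have about the same miR-144, apart from sampling variation.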